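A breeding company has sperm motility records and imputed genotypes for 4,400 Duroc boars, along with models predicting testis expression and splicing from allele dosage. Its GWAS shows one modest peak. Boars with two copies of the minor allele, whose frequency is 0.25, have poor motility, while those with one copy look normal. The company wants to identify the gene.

What does the usual additive analysis lose? It keeps about 2q/(1+q) of a recessive chi-square signal, or 40% at frequency q = 0.25.

What should replace it? Scan with codings 1/0/0 and 0/0/1, keep each variant's smaller P value, and reverse the 1/0/0 signs. If peaks strengthen, give these statistics, unthresholded, to S-PrediXcan and colocalization.

Don't dosage weights forbid that? No, because one haplotype can alter splicing additively yet impair motility only in homozygotes. Gene P values become approximate, so check for inflation away from peaks and require colocalization.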